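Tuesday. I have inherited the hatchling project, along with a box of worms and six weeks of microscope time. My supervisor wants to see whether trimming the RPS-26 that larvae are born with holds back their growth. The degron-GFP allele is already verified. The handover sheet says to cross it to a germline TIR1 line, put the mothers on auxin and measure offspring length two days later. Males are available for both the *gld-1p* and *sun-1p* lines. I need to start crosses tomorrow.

The cross matters more than the concentration. I'll use *sun-1p*, whose activity extends into early embryos, because *gld-1p* may give me normal hatchlings even on 1 mM. That rests on thin evidence, so I'll verify depletion myself. Homozygous mothers will get 250 µM from L4 for 24 hours, and I'll compare their newborns' GFP per area against untreated siblings' offspring. A drop near a tenth counts as success. The two-day endpoint has to go, since larvae mostly replenish the protein during L1. I'll fit log volume against time over hours 2.5-6 instead.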